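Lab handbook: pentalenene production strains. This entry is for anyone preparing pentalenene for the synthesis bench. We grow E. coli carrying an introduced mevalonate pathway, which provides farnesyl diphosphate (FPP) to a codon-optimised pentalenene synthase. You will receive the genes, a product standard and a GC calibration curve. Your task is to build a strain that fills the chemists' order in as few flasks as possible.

1. Clone the synthase by itself behind T7 on a ColE1-type vector. This choice matters most, since the customary high-copy trc construct can make so little enzyme that you collect only about a third as much product.
2. Transform DH1(DE3). Ordinary DH1 cannot transcribe from T7.
3. Carry the upstream genes on p15A under lacUV5. Moderate expression is appropriate because surplus FPP inhibits mevalonate kinase.
4. Include a strain differing only in having trc on the synthase. Experience is limited to a few enzymes in batch culture, so verify the advantage before working on media.
5. Try several IPTG concentrations. Both plasmids respond, so dosing cannot replace step 1.
6. Fill flasks one-quarter full with Terrific Broth plus 4% glycerol, add one-fifth volume of nonane, and incubate at 30°C for 72 hours after induction. These conditions are serviceable, and nonane is easier to strip off than dodecane.
7. Each day, multiply the overlay concentration by the current ratio of overlay to broth volume. Using the starting ratio would count evaporation as production.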